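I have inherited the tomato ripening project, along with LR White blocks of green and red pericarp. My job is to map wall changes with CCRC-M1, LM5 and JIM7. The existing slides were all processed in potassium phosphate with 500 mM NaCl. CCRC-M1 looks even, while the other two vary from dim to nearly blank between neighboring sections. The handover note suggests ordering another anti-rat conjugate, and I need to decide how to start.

Neighboring sections should have nearly the same walls, so I suspect the handling. LM5 and JIM7 do share a secondary, but they also belong to series that can bind erratically at 500 mM NaCl. Good labeling by a mouse CCRC antibody cannot clear that buffer for them.

Before ordering anything, I will label replicate adjacent sections in 10 mM potassium phosphate, pH 7.2, with either 100 or 500 mM NaCl. The assigned buffer must cover every wash and the secondary dilution, because the bound primary soaks in both. I will match the block and primary diluent as a precaution. Lots, dilutions, times and exposure stay fixed, and each condition gets known positive tissue and a no-primary control.

If specific signal returns at 100 mM, I will redo both ripening stages that way, leaving CCRC-M1 on its own slides at 500 mM. If the positive tissue fails in both buffers, I will check the antibodies. If only the pericarp stays dim at 100 mM, it has few accessible epitopes.

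This advice comes from limited experience with Arabidopsis, so my paired slides must settle it for tomato.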